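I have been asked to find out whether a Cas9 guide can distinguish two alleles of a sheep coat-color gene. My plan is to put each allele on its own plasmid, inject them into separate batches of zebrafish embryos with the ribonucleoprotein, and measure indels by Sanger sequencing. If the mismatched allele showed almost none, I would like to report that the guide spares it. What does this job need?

My indel percentage will come from every plasmid copy the PCR reaches, although repair happens mainly in nuclei. Whole zebrafish lysate understates plasmid editing, so an allele could look spared despite being cut. That is working experience rather than a documented comparison, but I will design around it.

I will inject 3 fmol of ribonucleoprotein, homogenize the embryos cold at 24 hours, and pellet them. Then I will spin the resuspended material through 1 M sucrose twice (5,000×g, 8 minutes, 4°C). I will compare the alleles using DNA from those nuclear pellets.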